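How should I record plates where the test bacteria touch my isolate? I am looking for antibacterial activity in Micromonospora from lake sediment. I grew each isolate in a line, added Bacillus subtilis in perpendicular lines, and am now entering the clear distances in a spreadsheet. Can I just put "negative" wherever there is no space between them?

Look along the rest of the line first. Bacteria sometimes grow beside an active producer yet fail farther away, although nobody can assume how often with your pairing. Swab a 0.5 McFarland suspension evenly across test plates and matching producer-free plates, since a loop running dry mimics inhibition. Compare the lines from end to end, and measure each bare or thinned stretch as its end distance minus its start distance, keeping separate totals. Enter "negative" only if the full line matches an evenly grown control. Keep and retest anything with distant inhibition.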